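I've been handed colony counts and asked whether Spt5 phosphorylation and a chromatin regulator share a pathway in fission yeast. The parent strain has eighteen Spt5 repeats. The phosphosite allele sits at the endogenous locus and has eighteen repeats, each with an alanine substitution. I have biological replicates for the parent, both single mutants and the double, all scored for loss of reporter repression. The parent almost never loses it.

I check repeat number first. A shortened array would be an extra mutation, able to turn epistasis into synergy despite normal-looking controls. Here both parent and mutant have eighteen repeats, so my double really is a double and nothing needs rebuilding.

I'll do the usual comparison. With single-mutant frequencies a and b, a double near max(a, b) supports a shared pathway, while a + b − ab suggests independence. A clear excess favors separate contributions, allowing for partial-function alleles. I'll report replicate uncertainty and say if it leaves the predictions indistinguishable.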